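Milk agar is meant to reveal which bacteria help digest a shared protein meal: contributors make a clear halo. In Pseudomonas, however, the halo mainly reflects one enzyme, and growth requires a second. Some colonies with handsome halos depend on their neighbours for it.

Fly researchers can be similarly overgenerous. Larvae short of moulting hormone may shed their skin once when fed cholesterol, probably using what little enzyme activity remains, and then develop no further. In each case, a test of the opening step gets credit for the entire process.

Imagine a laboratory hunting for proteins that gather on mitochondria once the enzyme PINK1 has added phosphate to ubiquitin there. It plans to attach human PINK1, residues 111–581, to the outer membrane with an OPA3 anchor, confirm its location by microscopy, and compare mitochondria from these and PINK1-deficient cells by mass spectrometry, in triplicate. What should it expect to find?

The micrograph, like the halo or the moult, documents only a beginning. If the enzyme arrives but stays off, the hunt could come up empty, and real binding partners would be dismissed.

Anchored PINK1 can indeed pile up without detectably phosphorylating ubiquitin or its other target, Parkin, even when mitochondria lose their voltage, the normal trigger. It probably has to engage TOM, the organelle's protein entry gate. It also needs a short helix beginning at residue 111. The record is mixed, since anchored versions have been reported to attract Parkin.

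The laboratory should therefore begin with a phospho-ubiquitin blot. Beside its fusion belong normal PINK1, an inactive mutant, and the same fragment sent through TOM by an HSP60 targeting signal. Each gets three hours with or without 10 µM CCCP, which collapses the voltage. Only a version that produces phospho-ubiquitin should be used for the hunt.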